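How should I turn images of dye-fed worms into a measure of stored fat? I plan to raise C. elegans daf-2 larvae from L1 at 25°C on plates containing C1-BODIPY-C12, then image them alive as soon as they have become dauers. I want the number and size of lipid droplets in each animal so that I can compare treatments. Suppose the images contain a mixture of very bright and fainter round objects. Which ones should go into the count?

Count the bright objects along with the fainter ones. In newly formed daf-2 dauers labelled this way, the bright structures are predominantly lipid droplets.

You may be advised to remove them as gut granules, which are lysosome-related organelles. That habit comes from late wild-type larvae, where the dye reportedly marks granules strongly and droplets weakly. In your animals, it would throw away real droplets. The day 0 pattern looks much the same when gut granules are absent, and most of the droplet protein CGI-58::GFP sits close to dye-labelled structures. Whether stage, genotype or protocol explains the contrast with wild-type larvae is unsettled.

Here is the procedure.

1. Put synchronized L1 larvae on the dye plates. They must take up the label while developing, because dauers do not feed.
2. Grow them at 25°C for 48 hours, which brings them to dauer day 0.
3. Image all treatment groups at that age with the same settings. Droplet size peaks at about 32 hours and then falls, so a timing difference can pass for a treatment effect.
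4. Outline the objects that stand above background, with no upper limit on brightness. Score them as droplets, and record their number and size in each animal.
5. If you move to another stage, background or protocol, image your strain beside a glo-4 version, which lacks gut granules. Match the stage, dye and settings. If the pattern persists in the mutant, granules contribute little. If the bright objects disappear, treat them as granules.

The assignment is unproven for older dauers, wild-type dauers and other vital dyes such as Nile Red, so those would call for step 5. For the day 0 daf-2 animals you describe, leave the brightest objects in and report them as lipid droplets.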